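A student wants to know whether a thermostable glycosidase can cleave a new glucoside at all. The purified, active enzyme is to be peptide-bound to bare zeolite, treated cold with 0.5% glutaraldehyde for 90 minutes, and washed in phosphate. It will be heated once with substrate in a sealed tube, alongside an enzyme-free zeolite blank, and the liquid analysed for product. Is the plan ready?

Model answer: Spontaneous hydrolysis is the first concern, but the blank accounts for it.

The plan also exposes a weakly secured layer to fresh liquid, and layers that come loose can falsify measurements. Cancer cells, for example, can tear gelatin coatings, probably by pulling, and leave gaps mistaken for digestion. Here about half the enzyme may remain removable, which is why catalysts meant for reuse can need 10% glutaraldehyde.

For detachment to mislead, however, the enzyme must be discarded or its location must matter. Any released during this reaction stays in the tube with the substrate, and cleavage by free or bound enzyme answers the question equally well.

The plan is ready. Keep the 0.5% treatment, run the single incubation, and compare product with the blank.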